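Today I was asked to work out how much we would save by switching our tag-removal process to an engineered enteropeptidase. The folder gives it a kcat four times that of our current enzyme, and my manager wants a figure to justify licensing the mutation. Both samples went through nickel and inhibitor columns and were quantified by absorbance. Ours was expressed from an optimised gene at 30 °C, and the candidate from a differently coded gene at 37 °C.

I can't price that fourfold gain yet. Recoding and expression temperature could produce it in an unchanged protein, and sticking to an inhibitor column doesn't guarantee full activity. We might pay for a mutation that does nothing. I'll request the substitution in our own gene, with both enzymes made side by side at one temperature, several times over, and base the savings on that ratio. The evidence for such shifts is slim, so I'll also have the pair remade at the other temperature. Meanwhile, I'll mark the benefit as unconfirmed.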